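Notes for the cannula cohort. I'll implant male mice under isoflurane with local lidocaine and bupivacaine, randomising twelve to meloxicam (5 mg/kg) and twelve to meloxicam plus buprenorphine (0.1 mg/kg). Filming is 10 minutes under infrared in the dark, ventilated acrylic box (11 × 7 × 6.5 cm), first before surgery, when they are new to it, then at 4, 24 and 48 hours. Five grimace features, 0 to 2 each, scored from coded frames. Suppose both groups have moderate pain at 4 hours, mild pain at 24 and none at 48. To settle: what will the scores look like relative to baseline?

Grimace scoring picks up orbital tightening, nose and cheek bulge, and changes in ear and whisker position, which grow with ongoing pain. The baseline is also the first time in the box, so could novelty raise it enough to hide the later changes? It would need to produce a sustained pain-like face. A healthy mouse in a new, dark, ventilated box mostly sniffs and explores with its eyes open and ears forward, so baseline should be low. Any small offset is shared by both groups and is unlikely to rival moderate surgical pain. Isoflurane should have largely cleared by 4 hours, and coded frames keep expectations out of the scoring.

Since both groups are assumed to have the same pain, their curves should be similar despite the added buprenorphine. Scores will be clearly above baseline and highest at 4 hours, lower but still slightly raised at 24 hours, and back to about baseline at 48 hours.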